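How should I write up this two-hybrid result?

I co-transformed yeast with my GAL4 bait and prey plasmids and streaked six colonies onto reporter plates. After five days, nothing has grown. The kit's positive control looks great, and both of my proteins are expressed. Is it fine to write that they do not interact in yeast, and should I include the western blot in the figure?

Best answer: Zero of six is inconclusive, even with that blot. Genuine partners can switch on reporters in just 5–20% of colonies, though nobody knows how commonly. At 5%, six colonies all fail with probability 0.95^6, or 74%.

Patch 100 colonies separately, plus 100 of each empty-vector control, and report responders over viable colonies. Pooling would conceal that fraction. If your pair beats the controls in two independent transformations, call it positive even though most patches fail. If none responds, write "not detected", with a 95% upper bound near 3%.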